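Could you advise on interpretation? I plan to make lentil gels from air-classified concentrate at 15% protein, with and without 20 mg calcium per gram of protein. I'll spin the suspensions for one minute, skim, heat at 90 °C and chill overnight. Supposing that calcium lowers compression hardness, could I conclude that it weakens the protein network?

You would be reading one property from a number that reflects two. Groups that differ in the second then seem to differ in the first. Ecologists meet this when a low forest score means that maps disagree, though it is read as sparse trees.

Your second property is porosity, which would probably make the calcium network look weaker than it is. Calcium can gel the suspension just enough to retain air through a short spin, and heating coarsens those bubbles, unlike pressure, which shrinks them.

So photograph cut sections of both gels and measure their small-strain storage modulus at 1 rad/s. An unchanged modulus with larger voids points to defects. A lower modulus without voids would make your conclusion plausible.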